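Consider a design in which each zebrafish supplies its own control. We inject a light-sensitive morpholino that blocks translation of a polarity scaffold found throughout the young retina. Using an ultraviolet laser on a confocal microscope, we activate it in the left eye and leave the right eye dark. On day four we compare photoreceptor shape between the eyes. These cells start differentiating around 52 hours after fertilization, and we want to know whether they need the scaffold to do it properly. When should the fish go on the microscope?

Put them on at about 30 hours. The precision of a laser tempts us to wait until 50, but the beam controls only when the morpholino is released. It does nothing to hasten the loss of scaffold already in the cell. Scan at 50, or even 42, and the two eyes may well look alike because both had enough protein when it mattered.

So count backward from the event by nearly a day, starting with 22 hours. Yes, you are now inside the period you hoped to spare. The old protein probably sustains layering for a while.

Nobody has pinned down this delay exactly, so scan separate groups at 24, 30, 36 and 42 hours. Use the last one that gives a convincing defect in a properly layered eye, and stain both eyes at 52 hours to check depletion. Keep some injected fish entirely unscanned to detect leakage, and count differentiated cells before comparing shapes. A laser lets you choose the place, but you still have to wait for the protein.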